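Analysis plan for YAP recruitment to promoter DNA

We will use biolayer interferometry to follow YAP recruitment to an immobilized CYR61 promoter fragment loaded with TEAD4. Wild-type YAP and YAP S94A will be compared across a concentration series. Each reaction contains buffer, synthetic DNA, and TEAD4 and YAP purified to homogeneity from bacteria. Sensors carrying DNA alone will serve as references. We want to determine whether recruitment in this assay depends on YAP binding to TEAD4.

Compare S94A directly with wild-type YAP, and interpret lost recruitment as lost TEAD4 binding. That reading becomes unsafe in cells or lysates, where the mutation also weakens association with serum response factor and may affect other partners. A cellular phenotype would call for TEAD depletion with wild-type YAP. Here TEAD4 is the only partner protein in the reaction, so the ordinary mutant comparison answers the question.

1. We will confirm that both YAP preparations are intact, soluble and matched in concentration. Degradation or aggregation could otherwise imitate a binding defect.
2. We will load comparable amounts of DNA and TEAD4 on the sensors. A loaded sensor receiving no YAP will track drift and any loss of TEAD4 from the DNA.
3. We will run both YAP proteins at the same concentrations, with identical association and dissociation times, and repeat the series with independent preparations.
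4. We will correct each trace for drift and subtract the matching DNA-only reference. This removes signal from YAP sticking to the DNA or sensor.
5. Where traces reach a plateau, we will fit response = Rmax × C / (Kd + C), where C is the YAP concentration and Rmax is the response at saturation. We will report the apparent Kd with its uncertainty. If the mutant does not approach saturation, we will give only a lower bound.
6. We will also divide the corrected mutant response by the wild-type response at a concentration that nearly saturates wild-type binding.

Clear wild-type binding with a much weaker mutant response will support the conclusion that YAP reaches this DNA through its interaction with TEAD4, and that serine 94 contributes to that interaction. The conclusion will apply to the reconstituted complex. No depletion experiment is needed to support it.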